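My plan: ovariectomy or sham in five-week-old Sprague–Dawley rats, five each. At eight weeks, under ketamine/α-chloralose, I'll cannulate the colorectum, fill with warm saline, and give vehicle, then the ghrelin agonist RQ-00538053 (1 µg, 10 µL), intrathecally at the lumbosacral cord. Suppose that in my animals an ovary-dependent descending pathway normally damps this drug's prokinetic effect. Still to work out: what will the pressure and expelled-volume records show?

Let's draw the circuit first. The agonist excites lumbosacral neurons that drive the colorectum through the pelvic nerves, and we have an ovary-dependent brake descending onto that system. Shams keep the brake, while ovariectomy should weaken it.

Could three weeks be too short? Ovarian hormones fall within days, and their effects on transmitters and receptors generally fade over days to a couple of weeks. We are also operating at five weeks, around the onset of puberty, so these rats miss most of the cycling that would establish or maintain the adult female pattern. To hide the effect, the brake would have to be already established and persist almost intact for three weeks without ovaries. That is unlikely, and we only need it weakened to see a difference.

Next, what does this preparation rely on if we borrow it from work in adult males? We need working pelvic output, preserved brain-to-cord signaling and a dose that leaves room for a difference. Eight-week-old females have that circuitry, the cord is intact, and chloralose preserves autonomic reflexes comparatively well. Intrathecal delivery doesn't bypass the brake, because descending inhibition acts on the same spinal circuit. A saturating dose could overwhelm it, but nothing here suggests that 1 µg does. Ovariectomized rats will be somewhat heavier, which matters little for local dosing.

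So we expect little change after vehicle in either group. Within minutes of the agonist, ovariectomized rats should show repeated large pressure waves, accompanied by stepwise increases in expelled saline. Shams should show fewer propulsive contractions, possibly hardly any, and a flatter cumulative volume record. That would show that the ovaries restrain the spinal drug response, as our proposed pathway predicts, although these records alone would not identify the pathway.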